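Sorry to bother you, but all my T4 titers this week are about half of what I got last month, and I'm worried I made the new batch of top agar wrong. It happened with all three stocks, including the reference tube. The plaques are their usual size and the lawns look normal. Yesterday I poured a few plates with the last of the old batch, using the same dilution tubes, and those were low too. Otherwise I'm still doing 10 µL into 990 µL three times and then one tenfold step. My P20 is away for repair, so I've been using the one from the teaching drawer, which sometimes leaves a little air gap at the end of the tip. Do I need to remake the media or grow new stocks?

You shouldn't need to remake either, as the borrowed P20 is the likely culprit. Delivering 8 µL instead of 10 three times in a row halves the titer. The old agar gave low counts from the same dilution tubes, and three stocks are unlikely to drop together.

- Weigh ten 10 µL dispenses of water, which should total about 100 mg. Around 80 mg would explain the whole drop.
- Retiter the reference with fresh dilutions, using a trusted pipette for seven steps of 100 µL into 900 µL.

If the titer returns, repeat this week's measurements and label the P20 as faulty, though try properly fitting tips first, since a poor seal can cause that air gap. If it stays low, check your other pipettes and try a fresh host culture.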